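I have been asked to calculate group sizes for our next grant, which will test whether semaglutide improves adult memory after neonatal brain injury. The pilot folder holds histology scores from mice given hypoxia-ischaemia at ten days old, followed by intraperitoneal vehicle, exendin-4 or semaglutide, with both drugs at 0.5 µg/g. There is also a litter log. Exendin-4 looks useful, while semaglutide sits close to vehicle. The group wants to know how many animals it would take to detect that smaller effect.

A power calculation needs an effect size I can trust. At this dose, semaglutide can make injured pups hypoglycaemic within half an hour, keep them low for a day or longer and kill some, while exendin-4 leaves glucose normal. Low glucose worsens brain injury, so our small effect could be protection minus harm. More animals would only measure that balance more precisely.

I will first count deaths by arm in the log. If dead pups were given the worst score, I will also summarise survivors separately.

Above all, I need a new pilot with glucose readings from injured pups in every arm, before dosing and at 30 minutes, 2 hours and 24 hours. I will request vehicle and single semaglutide injections of 0.5 and 0.25 µg/g, each with and without oral glucose. Support will start at 2 mg/g, with repeat readings to guide top-ups.

The evidence comes from one strain and does not prove that hypoglycaemia is responsible. If 0.5 µg/g plus glucose beats vehicle plus glucose, that will support the explanation. I will size the grant around whichever regimen protects with normal glucose and no excess deaths.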